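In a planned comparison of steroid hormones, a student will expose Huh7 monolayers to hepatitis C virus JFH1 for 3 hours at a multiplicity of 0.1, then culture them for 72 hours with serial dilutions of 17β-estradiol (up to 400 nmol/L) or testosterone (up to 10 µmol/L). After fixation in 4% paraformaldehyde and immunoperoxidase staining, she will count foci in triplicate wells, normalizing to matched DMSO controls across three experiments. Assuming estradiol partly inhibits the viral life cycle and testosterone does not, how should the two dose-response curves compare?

My first thought is that a focus needs living cells, so hormone toxicity could pass for antiviral activity. To explain a sizeable fall in counts, though, it would have to thin the monolayer or impair the cells substantially. Estradiol at 400 nmol/L is well below the micromolar to tens of micromolar levels where I would expect general toxicity. Testosterone at 10 µmol/L is a heavier dose, but hepatoma cells should generally tolerate it, and the DMSO is matched. I consider this an unlikely explanation, and a parallel viability reading would confirm that easily.

I also wonder whether counting foci could miss the inhibition. Hormone arrives after the three-hour inoculation, so initial entry is largely over, and a late block might shrink foci without removing them. However, 72 hours allows further rounds of infection, so reduced replication, assembly or release should mean fewer secondary foci and fewer clusters large enough to score. An effect confined to entry would look weaker, but could still show during spread. As long as the control foci remain separate enough to count, I expect this to affect the size of the drop rather than its direction.

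I therefore expect the estradiol curve to start near 100% of the DMSO control and decline with dose, reaching partial inhibition with foci still present at 400 nmol/L. It may level off, although the assumption does not fix its depth or midpoint. The testosterone curve should stay approximately flat around 100% through 10 µmol/L, so the two will separate most at the higher estradiol doses.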